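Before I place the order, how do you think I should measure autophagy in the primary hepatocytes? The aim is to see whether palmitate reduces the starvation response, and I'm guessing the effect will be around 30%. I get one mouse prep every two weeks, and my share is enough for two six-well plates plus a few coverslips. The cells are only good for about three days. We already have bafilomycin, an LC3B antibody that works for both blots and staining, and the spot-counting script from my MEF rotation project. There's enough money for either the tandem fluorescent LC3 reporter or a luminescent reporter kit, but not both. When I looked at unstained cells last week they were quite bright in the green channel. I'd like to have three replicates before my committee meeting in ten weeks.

I'd measure endogenous LC3-II flux by western blot, with and without bafilomycin, and buy neither reporter for now. Green autofluorescence can make the tandem reporter's red-only puncta look yellow, and either reporter needs delivery and optimisation in cells that last three days. Spend the money on a p62 antibody and fatty-acid-free BSA.

Each prep needs eight wells: fed or starved, BSA or palmitate, each with or without bafilomycin. Use the other four to duplicate the starved conditions. Plate on collagen, let the cells attach, then treat overnight with 0.25 mM palmitate at about 3:1 to 5:1 with BSA. Next morning, wash twice and switch to EBSS or fresh complete medium for two hours, maintaining the palmitate or BSA, with 100 nM bafilomycin or DMSO. Keep insulin consistent between preps, since it suppresses autophagy.

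Run a 15% gel, transfer to 0.2 µm PVDF and normalise to total protein. Flux is LC3-II with bafilomycin minus LC3-II without it, and your comparison is how much starvation raises flux with palmitate versus BSA, paired within each mouse. Palmitate can block clearance, so more LC3-II alone doesn't mean more autophagy.

Use the coverslips as supporting evidence, staining LC3 after cold methanol fixation with a far-red secondary. Check unstained cells in that channel and retune your MEF script against a few hand-counted cells. If the blots prove too noisy, expand this readout.

Ten weeks gives you four or five preps, so use the first to check palmitate toxicity and the blot's linear range, the next three as replicates, and any fifth as a spare. Three mice may show a consistent 30% effect without reaching significance, so plot each one separately.

The tandem reporter, delivered by adenovirus, becomes worthwhile if you later need to locate a block and its signal clears the background. The luminescent kit is better for screening many conditions in a cell line.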